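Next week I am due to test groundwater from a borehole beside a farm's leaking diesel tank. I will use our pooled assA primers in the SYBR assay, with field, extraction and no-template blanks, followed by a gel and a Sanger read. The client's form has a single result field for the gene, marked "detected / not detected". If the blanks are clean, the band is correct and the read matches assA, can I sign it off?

I should think about where this assay can mislead me. The dye responds to every double-stranded product, a gel merges fragments of similar length, and a direct read overlooks sequences that are individually rare. A pooled-primer assA product can therefore look fine and still be mixed. After reamplification and deep sequencing, most of its clusters may be impossible to confirm as target. That matters when someone wants a copy number, particularly one described as conservative, and for that I would need the share of clones or reads that were target.

This form only asks whether the gene was detected. A correctly sized product that reads as assA, with clean blanks, answers that. Any unrelated molecules alongside it would leave the answer unchanged, whatever their origin or abundance. Cloning would give me a proportion that has no bearing on the entry.

I will run the assay as planned, inspect all three blanks and read the annotation of the sequence match. If everything is as expected, I will mark "detected" and sign the form.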